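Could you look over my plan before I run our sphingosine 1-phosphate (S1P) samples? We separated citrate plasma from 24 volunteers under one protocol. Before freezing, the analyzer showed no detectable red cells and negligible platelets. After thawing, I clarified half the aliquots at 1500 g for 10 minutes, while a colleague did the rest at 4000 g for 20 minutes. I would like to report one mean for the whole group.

Go ahead and pool the results without adjusting either half.

Spin settings matter when cells that store S1P are in the tube. With citrated whole blood, a gentle spin leaves platelets and gives high readings. A spin of 1000–2000 g for 10 minutes tends to read lowest, provided counts confirm platelet removal. Using 2000 g or more for 20 minutes can lift S1P slightly again, possibly through release from compressed erythrocytes. Findings differ among laboratories, so test that pattern on split blood if you ever change the initial separation.

Your two settings, however, were applied to plasma that already had no detectable red cells and negligible platelets. There was nothing to compress and no meaningful platelet contribution left to remove.

Extract all the aliquots alike, using deuterated S1P as the internal standard and calibrators in fatty-acid-free albumin. Randomize the run order, treat citrate dilution consistently, and calculate the mean and its confidence interval across all 24 volunteers.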